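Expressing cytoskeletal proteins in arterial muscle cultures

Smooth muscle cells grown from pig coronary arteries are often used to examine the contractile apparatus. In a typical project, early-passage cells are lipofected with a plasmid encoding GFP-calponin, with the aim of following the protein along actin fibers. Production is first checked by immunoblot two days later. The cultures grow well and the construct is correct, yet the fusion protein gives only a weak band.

Delivery is only one limit on expression in primary vascular cells. Plasmid in the cytosol can also activate the cGAS–STING pathway. Its downstream kinases, TBK1 and IKKε, start an interferon response that is thought to suppress the transgene. Simply increasing the DNA supplies more of the trigger and gives inconsistent gains. The better course is to use little DNA and inhibit the kinases for the first day.

The following procedure is for one well of a 24-well plate, with fully supplemented medium throughout.

1. Seed 15,000 cells/cm² the day before transfection.
2. Dilute 100 ng plasmid and 0.2 µL P3000 in 50 µL Opti-MEM. Combine with 0.75 µL Lipofectamine 3000 in a second 50 µL and leave for 10 minutes.
3. Bring the culture to 5 µM MRT67307, a TBK1/IKKε inhibitor, immediately before adding the complexes. In smooth muscle, either this compound or BX795 works at about 2–5 µM.
4. Leave the complexes on overnight. **Inhibitor must be present until about 24 hours**, so include it in any earlier medium change.
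5. At 24 hours, wash and supply inhibitor-free medium.
6. Image or lyse at about 48 hours.

Endothelial cells need different handling. They receive 2.5 µg DNA per million cells and only 4 hours with complexes, followed by fresh MRT67307. In human aortic endothelium the gain is about four- to fivefold, but that figure should not be assumed for pig muscle.

For any new species or donor, test zero through 5 µM inhibitor with both 100 and 200 ng DNA, and adopt the lowest doses giving sufficient protein in healthy cells. Support for the method comes mostly from bulk immunoblots, so count fluorescent cells and inspect viability as well. Expose empty-vector controls to the same DNA and drug, and confirm that the fusion protein decorates actin fibers and behaves normally on stimulation. Work on inflammation, autophagy, or metabolism requires proof of recovery or another method, because both plasmid and inhibitor disturb innate immune signaling.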